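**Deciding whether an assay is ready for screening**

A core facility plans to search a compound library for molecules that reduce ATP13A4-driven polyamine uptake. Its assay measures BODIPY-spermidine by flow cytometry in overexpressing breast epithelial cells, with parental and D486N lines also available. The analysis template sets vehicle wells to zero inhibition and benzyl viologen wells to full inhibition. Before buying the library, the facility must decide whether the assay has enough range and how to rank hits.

Both decisions depend on the control wells. Although benzyl viologen inhibits native uptake in certain cells, it can leave ATP13A4 overexpressers as fluorescent as vehicle does. The template would then divide by nearly zero, producing erratic scores and making a sound assay look useless.

Use the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG, as the reference blocker. Apply it at 10 µM for 30 minutes to all three lines, alongside vehicle controls. Incubate with 1 µM probe for two hours, wash, and collect background-subtracted means.

Judge the assay's range by comparing wild-type vehicle minus mutant vehicle with the scatter among replicate wells. Score every compound as 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle). MGBG should score clearly above zero while barely affecting parental or mutant cells. Do not define it as full inhibition, since its blockade may be incomplete.

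Monitor viability, because overexpressers are sensitized to MGBG. Support for this control in overexpressers comes from a single cell background, so test both blockers on a pilot plate before committing to the screen.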